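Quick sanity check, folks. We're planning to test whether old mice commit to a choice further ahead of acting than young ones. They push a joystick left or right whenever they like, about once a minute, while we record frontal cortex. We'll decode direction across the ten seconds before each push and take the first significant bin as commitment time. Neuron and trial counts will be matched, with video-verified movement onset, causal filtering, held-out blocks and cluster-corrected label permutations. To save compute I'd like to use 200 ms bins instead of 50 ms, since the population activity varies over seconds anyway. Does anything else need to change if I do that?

With activity varying over seconds, 200 ms bins still give fifty points across the window and should lose little. Causal filtering prevents later activity from leaking backwards, video fixes movement onset, and the permutations will use the same bins as the data. Matching neurons and trials removes two obvious sources of unequal sensitivity. I see no problem with the coarser bins.

The slowness itself bothers me, though. Suppose frontal activity wanders between favouring left and favouring right, and the mouse commits only just before moving, taking whichever direction is currently favoured. Looking backwards from each push, I would decode direction seconds earlier, simply because the state at commitment resembles the state that preceded it. Occasions when activity leaned left and then drifted back without a push would never be counted as abandoned choices.

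Now suppose that this wandering is slower in old mice. Direction becomes decodable earlier even though both ages commit at exactly the same moment before acting. A stronger tendency to repeat the previous choice could do likewise. Held-out blocks and label permutations would not remove this effect, because the predictive information is real. The first significant bin measures when a bias becomes detectable, and a bias can still be reversed.

Commitment implies that reversals have largely stopped, and the minute between pushes offers plenty of data for examining that. I would define a strongly left or right state on training blocks, then run forwards through continuous held-out recordings, finding every entry into it, whether or not a push follows. For each age, I would measure how often the state ends in the matching push rather than dissolving or switching. If entries lead almost invariably to that push, with a longer delay in old mice, earlier commitment gains real support. If they often reverse, I would report any onset difference only as earlier predictability of choice.

So use 200 ms bins, but replace the first significant bin as the definition of commitment with that forward-looking analysis.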